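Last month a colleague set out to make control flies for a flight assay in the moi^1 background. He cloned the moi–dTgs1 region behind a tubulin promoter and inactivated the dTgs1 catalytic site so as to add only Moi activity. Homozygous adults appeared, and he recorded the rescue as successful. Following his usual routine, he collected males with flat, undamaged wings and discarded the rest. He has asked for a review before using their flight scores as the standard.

The construct should be replaced with one carrying working copies of both genes in their natural arrangement. Although moi^1 is assigned to moi, it also roughly halves dTgs1, which comes from the same RNA. A catalytically dead copy cannot replace that lost activity. Expect survival with sluggish larvae and a sizable minority of adults whose wings fail to expand. Selecting good wings hides this, and the remaining males cannot be assumed normal.

He can keep the promoter. With the new stock, he should score every emerging adult before selection and check larval contractions. He should also repeat dTgs1 blots on control, unrescued and rescued larvae before the mutants die, expressing each band-to-loading ratio as a fraction of the control ratio. Dead enzyme can still produce a band, so a blot cannot vindicate the old construct.

His dosage concern is best tested in wild type carrying zero, one or two copies, with matched insertion-site controls. Finally, restored flight has not been established for this rescue, so he must compare it with background-matched wild type.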